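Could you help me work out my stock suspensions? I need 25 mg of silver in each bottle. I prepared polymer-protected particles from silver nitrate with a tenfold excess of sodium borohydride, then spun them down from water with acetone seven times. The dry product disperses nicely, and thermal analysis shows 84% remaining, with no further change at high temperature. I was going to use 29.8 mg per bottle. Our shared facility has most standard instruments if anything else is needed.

Please get a direct silver measurement before filling the bottles, because 29.8 mg is the minimum you could need. Your excess reductant turned into sodium borate. Water dissolves it, but acetone can return it to the pellet, so seven spins do not demonstrate purity. It also remains after the polymer burns, which means your powder is no more than 84% silver. You could underdose by something like 15 to 20%. That scale is poorly established, and the following plan will tell you where your batch stands.

First, ask for powder X-ray diffraction using copper radiation, covering roughly 5 to 90° 2θ. Insist on the low angles, since the telltale borate signals lie before silver's opening peak around 38°.

Second, have every crystalline component included in a Rietveld fit. Bear in mind that polymer and noncrystalline borate go uncounted, and that silver absorbs X-rays strongly enough to be underestimated.

Third, if the fit finds the hydrated borate tincalconite, approximate your silver fraction as 0.84 × S / (S + 0.69T). S and T are the fitted proportions by weight of silver and tincalconite, and the factor 0.69 allows for the water the salt gives up when heated.

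Fourth, and most importantly, dissolve an accurately weighed sample in nitric acid and have the silver determined by plasma emission, atomic absorption or thiocyanate titration. Divide 25 mg by that measured fraction to get the amount per bottle. If you can book only one measurement, choose this one.

Fifth, set the result beside your 84%. If they agree within uncertainty, your original weighing stands. If silver comes up short, have boron and sodium checked. An early drop in the heating curve, below about 200 °C, may be hydrate water, although borate can be present without it.

Finally, if you want the salt out of your stocks, centrifuge in plain water or use dialysis or ultrafiltration. Repeat the silver determination afterward, since the composition will have changed.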